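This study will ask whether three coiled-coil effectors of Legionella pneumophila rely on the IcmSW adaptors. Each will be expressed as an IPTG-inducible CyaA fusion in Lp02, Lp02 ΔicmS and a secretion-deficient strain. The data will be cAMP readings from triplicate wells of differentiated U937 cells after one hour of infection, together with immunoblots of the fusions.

Cultures will be induced in early exponential phase and harvested 2.5 hours later, in late exponential phase. Matching stationary cultures would leave the comparison confounded, because ΔicmS cells then lose the coupling protein DotL while wild type retains it.

The endpoint will be (mutant cAMP − background) / (wild-type cAMP − background), for fusions equally abundant in both strains. RalF will be the independent control. If its value falls short of about one, we will investigate DotL, viability and the strain before classifying anything. Otherwise, candidates far below RalF will be called dependent.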